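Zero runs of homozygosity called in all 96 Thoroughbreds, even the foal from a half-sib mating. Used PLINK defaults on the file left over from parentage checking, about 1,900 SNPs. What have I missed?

Your SNPs are too sparse for the defaults. With 1,900 markers you have about one per 1.2 Mb, whereas PLINK requires one per 50 kb within a run, at least 100 SNPs, and no gap over 1 Mb. No horse could pass, however inbred.

You can still look for very long runs. Try --horse --homozyg --homozyg-density 2500 --homozyg-gap 5000 --homozyg-snp 20 --homozyg-kb 15000 --homozyg-window-snp 15 --homozyg-window-het 0 --homozyg-window-missing 1. First check that the map has real chromosomes and base pair positions, since parentage exports sometimes carry zeros, and skip LD pruning because you need every marker.

Use the foal as your positive control. You'd expect about 12.5% of its genome in long runs from that mating, with wide variation, on top of the breed's background. You'll recover only part of that, but it should rank near the top. Repeat with minimums of 15 and 25 SNPs to see whether the ranking holds, and compare it with --het and pedigree inbreeding.

That will do for flagging recent close matings. Most Thoroughbred inbreeding is older and lies in shorter runs that this panel can't see, so for total F_ROH or comparison with published values, regenotype on an array of about 70K or more. The parentage lab may still hold the samples.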